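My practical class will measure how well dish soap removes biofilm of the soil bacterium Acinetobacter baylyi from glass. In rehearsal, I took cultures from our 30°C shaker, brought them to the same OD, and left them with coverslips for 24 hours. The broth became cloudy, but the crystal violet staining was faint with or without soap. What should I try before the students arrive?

There is a useful lead from a relative. Acinetobacter baumannii leaves much more biofilm on glass at 37°C when its starter was grown standing still. Equalizing OD does not cancel the difference, possibly because cells carry over the effects of quorum sensing. That explanation is untested, and the benefit cannot be assumed for your species or temperature, but checking takes only a few days.

Pick three fresh colonies and use each to start two matching tubes. Put one in a stationary rack and the other on the shaker, both at your usual temperature, for about a day. Mix when you harvest, then dilute immediately to OD600 0.05. The starter volume is 0.05 × final volume ÷ measured OD. Grow biofilm on vertical coverslips for 24 hours and stain everything together, including coverslips from sterile broth.

After subtracting that blank, calculate the ratio of stationary to shaken readings. If it is consistently above one and the staining is strong enough to show removal, give the whole class stationary starters. Otherwise, look next at the medium or strain.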